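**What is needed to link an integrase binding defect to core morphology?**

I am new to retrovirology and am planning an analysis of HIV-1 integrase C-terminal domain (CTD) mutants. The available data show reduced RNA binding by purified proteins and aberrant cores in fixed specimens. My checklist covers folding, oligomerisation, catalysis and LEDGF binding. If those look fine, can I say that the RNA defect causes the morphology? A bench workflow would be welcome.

You also need to test INI1/SMARCB1, a host protein whose Rpt1 domain relies on the CTD residues that bind RNA. Nothing on your checklist detects its loss. W235E, for instance, keeps LEDGF binding while losing nearly all INI1 binding. Keep your controls and add this workflow.

1. **Make the partner.** Purify INI1 residues 183–304 with a His-SUMO tag. Avoid 183–265, which contains Rpt1 but binds poorly.

2. **Measure both interactions.** Set up parallel Alpha assays of GST-CTD with INI1 and with biotinylated TAR, at subsaturating concentrations chosen from wild-type titrations. Hold NaCl near 100 mM, since 500 mM suppresses RNA binding but spares INI1.

3. **Normalise separately.** For each partner, the retained fraction is (mutant − background)/(wild type − background). W235F should retain both interactions, and W235E should lose both.

4. **Compete both ways.** Using wild-type CTD, titrate each partner against the other and fit four-parameter curves. Expect comparable IC50 values, which are assay-dependent and should not be quoted as affinities. An unrelated stem-loop should compete little.

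5. **Go beyond the fragment.** Confirm by pull-down or co-immunoprecipitation with full-length integrase. Later, immunoblot equal amounts of inactivated virions for INI1, whose incorporation is lost with W235E and R228A.

Reserve "RNA-selective" for a mutant that loses RNA binding while keeping roughly wild-type INI1 binding, judged against your replicates and W235F. Expect K264A/K266A and R269A/K273A to impair both similarly. INI1 loss has cellular support for the latter, but only isolated-domain support for the former. Mutations elsewhere need their own testing.

When both interactions fall, aberrant cores implicate the shared surface without telling you which partner drives maturation. Others could contribute, since W235E also weakens SAP18 binding. Removing INI1 is no shortcut, because particle production suffers. Your causal claim would need independent evidence or a mutant that separates the functions.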